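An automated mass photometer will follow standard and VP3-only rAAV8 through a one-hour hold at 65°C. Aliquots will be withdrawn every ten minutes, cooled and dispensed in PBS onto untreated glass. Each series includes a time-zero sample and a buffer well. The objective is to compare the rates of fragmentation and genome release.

Neither time zero nor buffer will be subtracted. Capsid unbinding apparently creates low-mass background, which fades as heated standard capsids stick but persists for VP3-only particles. At every time point, we will retain negative masses and compute U = unbinding/(binding + unbinding) from mirrored capsid windows. Spreads at 0 to 2 and −2 to 0 MDa that both track U will be flagged. Fragmentation fits will require confirmation by sedimentation velocity. Release fits will require nuclease testing and an internal counting standard, because selective loss of full capsids also raises the empty fraction.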